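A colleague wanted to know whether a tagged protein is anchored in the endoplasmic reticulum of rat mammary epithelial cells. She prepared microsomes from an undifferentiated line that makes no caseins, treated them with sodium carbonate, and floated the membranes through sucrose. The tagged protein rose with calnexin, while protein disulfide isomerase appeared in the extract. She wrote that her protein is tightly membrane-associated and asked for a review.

These cells make no caseins, which settles the choice of extraction. In casein-filled organelles from lactating gland, carbonate leaves some luminal protein behind, and that residue can float with membranes. Such samples need saponin in a neutral buffer that dissociates casein micelles. Her microsomes have no such cargo to disperse, and the release of protein disulfide isomerase confirms that they emptied. Carbonate was appropriate, and her conclusion stands. She should report tight membrane association and show both marker blots beside the tagged protein.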